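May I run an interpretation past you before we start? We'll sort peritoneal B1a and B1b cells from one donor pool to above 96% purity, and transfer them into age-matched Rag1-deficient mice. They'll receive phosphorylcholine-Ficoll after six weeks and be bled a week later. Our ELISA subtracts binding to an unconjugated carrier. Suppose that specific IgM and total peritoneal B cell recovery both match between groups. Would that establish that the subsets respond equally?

People will ask about sticky, nonspecific IgM, but your carrier subtraction addresses that.

Consider instead that you establish identity at the beginning and only abundance at the end. Two living populations can reach the same size while their membership changes, because cells alter their phenotype or some multiply faster than others. Matching totals give no assurance that the original contrast survives.

In this system, even a sort as good as yours can leave B1a recipients carrying both subsets weeks later, while B1b recipients stay largely CD5-negative. Loss of CD5 and outgrowth of contaminants are both candidate explanations. Your tie might then reflect B1b cells responding in both sets of mice, and you would announce an equality that isn't there. I can't tell you that it will happen with your antigen, since findings are mixed across labs, so build in the check.

Those two matches would not be enough. From each recipient, obtain separate B1a and B1b counts, by gating B1 cells without CD5 and splitting them afterwards, and relate that animal's specific IgM to each. If the mice have kept their sorted phenotypes, your group comparison is interpretable. If the B1a mice are mixed and titers track B1b counts in both groups, that points to CD5-negative cells. Before saying so, plot titers against total B1 number too, since an equally good relationship there would favour overall engraftment.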